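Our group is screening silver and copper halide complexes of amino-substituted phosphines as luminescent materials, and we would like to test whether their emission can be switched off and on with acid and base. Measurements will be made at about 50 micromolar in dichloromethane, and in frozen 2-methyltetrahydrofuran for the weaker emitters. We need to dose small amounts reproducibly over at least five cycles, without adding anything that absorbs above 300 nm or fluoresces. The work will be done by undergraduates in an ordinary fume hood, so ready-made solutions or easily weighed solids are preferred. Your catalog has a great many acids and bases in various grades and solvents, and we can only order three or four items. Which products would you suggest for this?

I would order these three:

1. Trifluoroacetic acid, spectrophotometric grade, is transparent above 300 nm and adds no competing halide.
2. Triethylamine, at least 99.5%, reverses the protonation, and its trifluoroacetate stays dissolved.
3. Anhydrous, inhibitor-free 2-methyltetrahydrofuran avoids stabilizer fluorescence. Check it regularly for peroxides.

Ready-made HCl in ether is convenient, but its concentration drifts and chloride can change your complexes. Instead, have a supervisor prepare fresh 30 mM stocks for the students, using 23 µL of acid or 42 µL of amine per 10 mL of solvent. Then 5 µL delivers one equivalent to a 3 mL sample.

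Titrate first, since you may need excess acid, and dose before freezing. Keep excess amine small because it can quench emission. Haze or incomplete recovery suggests decomposition rather than switching.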